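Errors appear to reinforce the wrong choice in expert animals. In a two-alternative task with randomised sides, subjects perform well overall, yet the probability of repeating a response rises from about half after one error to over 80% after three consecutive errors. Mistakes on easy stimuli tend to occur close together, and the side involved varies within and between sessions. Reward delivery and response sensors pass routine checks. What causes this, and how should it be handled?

The likeliest cause is that the animals drift into brief disengaged states in which they favour one side and largely ignore the stimulus. Experts rarely make three errors in a row while engaged, so selecting those runs picks out the biased periods, when repetition is already high. The curve can therefore rise without errors reinforcing anything, and pooling trials can even hide a tendency to switch after errors. Clustered easy errors and a changing side both fit.

True perseveration, where each choice makes the same choice more likely, is the main alternative. It is also worth checking that no correction or anti-bias rule overrides the randomisation: the chance that the next target matches the last response should stay near 50% at every error run length.

I would separate the explanations in this order:

- Plot choices, easy errors and reaction times through individual sessions. Biased states appear as one-sided stretches, including correct trials on the favoured side.
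- Regress choice on the stimulus and the last seven choices, coding rewarded and unrewarded ones separately. Positive error weights that barely decay with lag suggest a state, as does a bias already present before error runs.
- Fit a GLM-HMM with two to four states, using stimulus and bias, then try adding previous choice and its interaction with outcome. Compare it on held-out sessions with a single-state history model and a smoothly drifting model such as PsyTrack.
- Simulate each model and recompute your repetition curve. If states without history terms reproduce the rise, you need no reinforcement explanation. If history terms remain necessary, both may contribute.

Make the regression and repetition curve on engaged trials your primary analysis, keeping the original lags and using a rule fixed in advance, such as a state probability above 0.8. Report disengaged and pooled results alongside, and do likewise for sensory thresholds. Engaged animals may or may not switch after errors, and removing repetitive stretches can itself create switching, so compare against the same procedure run on your history-free simulations. Avoid simply deleting error runs, which inflates performance, or trimming session ends, which misses earlier episodes.

If episodes cluster late, shorten sessions or reduce reward size to delay satiety. If they occur throughout and cost many trials, try short breaks or correction trials during training, excluding the latter from analysis. Occasional episodes are normal in expert animals and need no retraining.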